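In trypsin-family zymogens secreted from mammalian cells, using a new cleavage site in place of trypsinogen's acidic, enterokinase-cleavable propeptide can sharply lower activity after activation. Simply swapping one for the other can therefore make you discard a good site. Yield may fall too, though that evidence is thin. In any zymogen, measured activity depends on folding, purity and site access as well as the cleavage sequence.

The difference comes from what lies upstream of the site, but the mechanism is unknown. The acidic segment may help folding and site presentation, or it may merely be a spacer.

Keep or add the segment, ordering the parts as signal peptide, acidic segment, new site and mature enzyme, so that cleavage exposes the mature N-terminal isoleucine. For trypsin, keep the whole native propeptide. With a prostate-specific antigen (PSA) site and four hours of activation, expect about four times the trypsin activity per milligram that replacement gives. Granzyme B also appears to benefit, although tag placement and incubation time could contribute. The cost is that enterokinase still activates both enzymes, and can give higher specific activity than PSA does.

For constructs with the segment, a workable activation recipe is 10 μg/mL PSA at 37°C, for about four hours with trypsin or 20 to 24 hours with granzyme B. Compare activated and untreated Vmax, since some background activity remains. A C-terminal His tag works for purifying trypsin.

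The benefit is known for one PSA site in these two enzymes made in HEK293T cells, and another site or host might change it. For a similar zymogen, start with the segment and build the site-only version alongside it.

Before rejecting a site, express both versions with identical C-terminal tags and compare secretion by blot. Follow cleavage and activity of equal amounts over 24 hours, with and without activator. If both fail, test the site and activator using a free peptide.

Plain replacement is right when enterokinase is the intended activator, because the acidic segment is then the new site. It is also fine when both versions perform equally. If the zymogen must stay off around enterokinase, remove that enzyme's site and try a non-cleavable spacer, whose benefit isn't established. Otherwise, keep the segment.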